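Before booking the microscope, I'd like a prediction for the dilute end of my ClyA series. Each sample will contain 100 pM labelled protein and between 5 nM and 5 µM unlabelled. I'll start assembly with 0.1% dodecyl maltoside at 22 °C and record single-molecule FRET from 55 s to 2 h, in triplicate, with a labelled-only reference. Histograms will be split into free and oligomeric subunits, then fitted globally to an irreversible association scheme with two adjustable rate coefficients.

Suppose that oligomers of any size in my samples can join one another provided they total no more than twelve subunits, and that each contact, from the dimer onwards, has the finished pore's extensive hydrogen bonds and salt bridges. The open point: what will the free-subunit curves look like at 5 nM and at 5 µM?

A ClyA subunit must first convert into an assembly-competent protomer in detergent and then find a partner. Conversion is unimolecular and takes on the order of minutes, whereas the waiting time for a partner changes a thousandfold across this series. For a rough, illustrative association coefficient of 10⁵ per molar per second, that wait is about half an hour at 5 nM and two seconds at 5 µM.

The main concern at the dilute end is dissociation, which would leave an equilibrium pool of free subunits that an irreversible fit could mistake for slow association. To matter, contacts would need dissociation constants approaching the nanomolar range and lifetimes of a few hours or less. Here even the dimer has the pore's extensive interface, so there is no weakly bound nucleus, and appreciable dissociation within two hours is unlikely. Irreversibility is a reasonable approximation.

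Assembly could also stall when the remaining oligomers are too large to combine, as with two heptamers. That limits the yield of complete pores, but it does not strand free subunits, which can join any incomplete oligomer.

Both curves should therefore fall monotonically towards zero, on very different timescales. At 5 nM, expect a short lag while protomers form, followed by a slow decline over tens of minutes to hours, with a long tail still falling at 2 h. The illustrative coefficient would leave very roughly a fifth free, although that figure depends on the actual rate. At 5 µM, subunits will be captured almost as soon as they become competent, so some loss will precede the 55 s point and most of the rest will follow over minutes, limited by conformational conversion. The labelled-only reference should remain almost entirely free and supplies the conversion kinetics for the fit. The series can go ahead as planned, with the dilute and middle concentrations best constraining association.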